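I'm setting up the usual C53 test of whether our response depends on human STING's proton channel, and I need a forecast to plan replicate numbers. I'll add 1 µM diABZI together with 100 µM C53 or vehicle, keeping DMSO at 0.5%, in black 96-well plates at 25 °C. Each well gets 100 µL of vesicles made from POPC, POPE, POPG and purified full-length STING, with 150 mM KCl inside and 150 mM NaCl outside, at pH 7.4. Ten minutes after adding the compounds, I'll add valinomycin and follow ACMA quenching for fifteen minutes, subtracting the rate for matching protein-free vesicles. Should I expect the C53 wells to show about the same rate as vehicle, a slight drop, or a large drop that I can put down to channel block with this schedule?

C53 binds in the transmembrane cavity of human STING, the proposed proton path, whereas diABZI binds the cytosolic domain. Adding them together therefore creates no direct competition, and the main question is whether enough C53 reaches its site in time.

Reaching 95% occupancy in 600 seconds at 100 µM requires an association constant of only about 50 per molar per second. That ignores losses to lipid, plastic and precipitation, but even with 1 µM free the requirement is about 5,000, well below typical small-molecule values. C53 is also lipophilic and active in intact cells at around 10 µM or less, so inward-facing sites should be accessible. Depletion by protein would require STING dimer approaching 100 µM, roughly 8 mg/mL, far beyond a normal flux assay.

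Block could be hidden if potassium movement limited the rate, but ordinary valinomycin doses make proton entry the slow step. With potassium inside and sodium outside, the interior becomes negative and draws protons in, as ACMA quenching requires. Bare bilayer leak is subtracted, although any leak introduced by reconstituted protein could leave a residual rate. Initial slopes are the relevant measure, because even mostly blocked vesicles may approach the same plateau over fifteen minutes.

Attribution is slightly less secure. At an assumed 0.1 to 1 mM lipid, 100 µM C53 is enough that membrane or optical effects are a risk. Protein-free vesicles containing C53 would reveal added leak, but subtraction would not correct a weakened gradient or dye response. Nothing stated shows that either occurs, so this warrants only a cheap check.

Expect a large drop attributable to channel block, probably more than half of the corrected initial rate, with roughly 80% confidence. Keep the schedule and plan triplicate wells from three independent reconstitutions. End each run with CCCP to confirm that C53 and vehicle wells reach comparable full quenching.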